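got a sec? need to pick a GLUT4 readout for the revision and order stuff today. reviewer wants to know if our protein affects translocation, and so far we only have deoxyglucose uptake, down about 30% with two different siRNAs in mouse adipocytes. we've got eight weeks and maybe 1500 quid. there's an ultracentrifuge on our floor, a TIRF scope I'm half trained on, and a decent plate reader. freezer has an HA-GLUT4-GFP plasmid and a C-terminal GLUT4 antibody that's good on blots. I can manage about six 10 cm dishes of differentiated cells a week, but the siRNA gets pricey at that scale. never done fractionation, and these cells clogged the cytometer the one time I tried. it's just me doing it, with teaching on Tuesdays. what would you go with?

I'd stain endogenous surface GLUT4, which needs little siRNA and works on your TIRF in epifluorescence mode. Tagged GLUT4 can respond normally to insulin yet miss knockdown effects. How often is unclear, but a negative with your plasmid wouldn't answer the reviewer.

Today, order an antibody against extracellular GLUT4 such as LM048 (check delivery time), a matching far-red secondary, coverslips and GLUT4 siRNA. Allow roughly £900, leaving the rest for your siRNAs.

Transfect as for your uptake assays, seed on collagen-coated coverslips and assay 48 to 72 hours later. Starve for two hours in bicarbonate-buffered medium, then give 0, 1 or 100 nM insulin for 20 minutes, since the lower dose can reveal a sensitivity defect. Stain live, on ice and without glucose, because LM048 is conformation-sensitive and binds nonspecifically inside permeabilised cells. Then fix in 4% paraformaldehyde for 10 minutes, block without detergent and add secondary. Image about 50 lipid-filled cells per condition at fixed, unsaturated settings, subtracting secondary-only background. Controls should rise roughly fivefold, 100 nM wortmannin should largely block that, and GLUT4 siRNA should reduce staining.

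Allow two weeks for piloting, four for three or four independent experiments with both siRNAs, and two spare. Transfecting on Mondays and staining on Thursdays avoids your teaching.

Blot for total GLUT4 and phospho-Akt alongside. Less GLUT4 could lower both uptake and surface staining even if translocation is normal, so run any leftover lysates this week.

If staining is still poor after two tries, switch to plasma membrane lawns, provided your C-terminal antibody works for staining. Failing that, electroporate about 50 µg HA-GLUT4-GFP per cuvette with your siRNA around day 5, stain fixed, unpermeabilised cells with HA.11 at 1:500 and measure HA/GFP per cell. A borrowed stable HA-GLUT4 line would suit the plate reader, but a negative with either reporter needs checking on endogenous GLUT4. Fractionation would eat your cells and siRNA, so keep it as a last resort, and TIRF is only worth it if the reviewer wants docking or fusion data.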